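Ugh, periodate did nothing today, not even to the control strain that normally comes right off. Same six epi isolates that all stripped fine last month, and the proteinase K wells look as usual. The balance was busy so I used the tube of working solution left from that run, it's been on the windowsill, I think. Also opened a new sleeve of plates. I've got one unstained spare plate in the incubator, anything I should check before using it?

The old periodate is the likeliest culprit. It deteriorates in solution, especially in light, and a month on a windowsill could explain even the control failing. The new plates are a distant second, since the proteinase K wells behaved normally.

Before using the spare:

1. Check that its wells haven't dried out and the biofilms look intact. Note its age, because extra incubation can change detachment.
2. Make fresh sodium metaperiodate from powder at your usual concentration (10 mM is 21.4 mg in 10 ml). Use the same diluent as last month, check the pH if it's buffered, and wrap the tube in foil.
3. Allocate fresh periodate and diluent-only wells to the control and all six isolates. If there's room, put the old solution on a few control wells too, dropping proteinase K if necessary.
4. Treat in the dark at your usual time and temperature.

If fresh solution strips the control and the old one doesn't, you have your answer. If both fail, regrow the control from frozen stock to the usual age, compare old and new plates if any remain, and try another bottle of powder.

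Exclude today's periodate results either way. For the next time the balance is busy, keep a few preweighed portions of dry powder in the dark.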